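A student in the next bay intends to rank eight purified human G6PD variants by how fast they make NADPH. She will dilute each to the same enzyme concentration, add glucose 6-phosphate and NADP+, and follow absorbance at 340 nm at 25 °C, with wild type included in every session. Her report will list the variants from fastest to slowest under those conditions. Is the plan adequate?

The natural first move is to compare the initial slopes directly, and here that is correct.

G6PD rankings can go wrong when a band on a partially native gel substitutes for function. Purified wild type appears there mostly as monomer, while some severe variants hold on to a slow dimer, so a ranking by dimer can promote poor enzymes. That behavior is not consistent across laboratories, and anyone relying on it should verify it with wild type and a known severe variant. This student, however, will measure product formation itself, from equal amounts of enzyme. No band has to be interpreted, and she can follow the standard procedure.

1. She should determine every protein concentration by the same method and treat all dilutions alike, since errors in concentration pass straight into the ranking.
2. She should prepare one reaction mix for all the variants and bring it to 25 °C, so that substrate levels, pH and temperature match.
3. She should record a blank without enzyme, start each reaction by adding enzyme, and fit the early, straight part of the trace. Halving the enzyme should halve the slope.
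4. She should subtract the blank and divide the absorbance change per minute by 6.22 times the path length in centimeters. That gives millimolar NADPH per minute. Multiplying by the reaction volume in milliliters and dividing by the milligrams of enzyme gives micromoles per minute per milligram.
5. She should repeat the measurement at least three times from fresh dilutions and express each mean as a percentage of wild type, with its spread. Variants that cannot be told apart should share a rank.

These rates answer exactly the question her report asks. The plan is approved, and she should order the eight variants by specific activity.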